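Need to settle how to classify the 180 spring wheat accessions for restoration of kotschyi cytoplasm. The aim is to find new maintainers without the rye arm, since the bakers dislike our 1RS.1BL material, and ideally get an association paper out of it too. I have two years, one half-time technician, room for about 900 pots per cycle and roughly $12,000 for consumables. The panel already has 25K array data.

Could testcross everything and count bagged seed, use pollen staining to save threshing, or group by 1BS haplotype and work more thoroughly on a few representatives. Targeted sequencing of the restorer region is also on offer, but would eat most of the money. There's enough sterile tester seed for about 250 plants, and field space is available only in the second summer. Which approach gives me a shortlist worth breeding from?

Testcross everything and count bagged seed, but shortlist only after a backcross. In this cytoplasm, a nearly sterile F1 can carry a 1BS that restores normally in BC1 at the same dose. The cause and frequency are uncertain, but true maintainers without rye are probably rare, so most or all of your candidates could drop out.

Testing haplotype representatives could miss rare maintainers, and 25K markers may not distinguish restoring from non-restoring 1BS alleles. Skip the sequencing, which would still need these phenotypes to interpret it.

First check the panel with rye and wheat 1BS PCR markers, keeping only a few 1RS.1BL carriers as controls. Sow the tester in three batches about ten days apart, and pollinate two ears per accession from one tagged plant, saving its selfed seed. Reserve about 30 testers for sterility checks and increase with the maintainer, since tester seed is your tightest resource.

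In the second cycle, grow four plants per F1, at most 720 pots, randomized with repeated sterile tester and Chinese Spring testcross controls. Bag two ears per plant before flowering, record heading date and count seeds per spikelet. Watch for haploids, which this system produces and which look like perfect maintainers. To save labour, score empty ears by hand and reserve pollen staining for apparently sterile plants, since stained pollen does not guarantee seed set.

Backcross sterile and nearly sterile F1s immediately to both the 1RS.1BL maintainer and the accession, having sown the males alongside. In the third cycle, score maintainer backcross plants carrying 1BS (about half) beside the same controls. Recovery to about 2 seeds per spikelet means a functional restorer. Shortlist those staying under about 0.1. Use the second summer's field for the candidates, their backcrosses and as much of the panel's spare F1 seed as your technician can score. Breed from accessions whose progeny stay sterile with a second tester and through further backcrosses to the accession, once markers show that the rye arm is gone, since a weak restorer can look sterile in one dose.

For the association analysis, treat seed set as a quantitative trait, accounting for kinship and translocation status, and do not label alleles non-restoring from F1 scores alone. This panel could detect a common, large 1BS effect, but will have little power for rare or minor alleles. Spend leftover money on sequencing a few lines that still contrast after backcrossing.

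If nothing maintains, backcross an engineered 1BS, with the restorer replaced by a small rye segment, into a good baking wheat and check dough quality. That is safer than Triticum spelta var. duhamelianum, the traditional non-restorer, whose sterility can also vanish in BC1. Request seed now so the fallback is ready.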